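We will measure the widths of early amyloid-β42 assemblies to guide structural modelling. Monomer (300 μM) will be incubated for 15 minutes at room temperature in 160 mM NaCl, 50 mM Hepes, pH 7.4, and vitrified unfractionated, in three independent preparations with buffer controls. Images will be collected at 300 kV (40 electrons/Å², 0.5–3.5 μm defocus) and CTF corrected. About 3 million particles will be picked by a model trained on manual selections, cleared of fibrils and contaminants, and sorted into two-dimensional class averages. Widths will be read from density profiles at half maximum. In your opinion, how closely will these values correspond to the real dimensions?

Consider what the peptide goes through. At 300 μM in salt at pH 7.4, it starts associating almost immediately, so after 15 minutes you should have oligomers and curvilinear protofibrils alongside monomer and perhaps some fibrils. With no column, dilution or drying, these have little reason to fall apart. Another minute of handling mainly changes their numbers and lengths, and vitrification then stops them in around a millisecond or less.

Their most disruptive moment is the few seconds in the thin film, when they can repeatedly meet the air–water interface. Adsorption could favour certain orientations or species. To change the width substantially, though, it would have to flatten or rebuild the packed core of most particles. That is possible, but less likely than orientation bias, and a few tomograms would show where they sit.

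Once frozen, each assembly keeps its own curvature, so could picking and averaging create a width that none of them has? Small, noisy particles can be misaligned, and a trained picker inherits your preferences. However, curvature mostly blurs the ends of a class average while its centre stays aligned. As a rough estimate, 2 Å of lateral scatter (standard deviation) is a blur about 5 Å wide, which changes a 30 Å profile by only an ångström or so. Serious broadening would need scatter approaching the particle's radius, giving visibly smeared classes. Three million particles allow fine sorting by shape, reference-free classification limits template bias, and your buffer controls test whether background alone yields similar classes.

I expect the widths to match the real dense cores closely, to roughly a few ångströms or 10–20%, and to be useful modelling constraints. Disordered tails will contribute little, and the smallest oligomers will be underrepresented. Compare models by projecting them and applying the same half-maximum measurement, since even a uniform cylinder reads about 87% of its outer diameter.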